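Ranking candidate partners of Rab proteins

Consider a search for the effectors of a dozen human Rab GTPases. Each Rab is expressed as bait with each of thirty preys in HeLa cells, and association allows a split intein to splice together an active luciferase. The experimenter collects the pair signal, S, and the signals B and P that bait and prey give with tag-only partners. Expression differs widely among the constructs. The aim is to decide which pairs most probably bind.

The essential provision is a set of presumed non-interacting pairs measured in the same experiment. Allow dozens of them, formed by matching the baits and preys with proteins outside membrane traffic, and spread them over the candidates' range of B × P.

These pairs alone define the background line, log S = α + β·log(B × P), which is fitted by least squares. Every candidate is then judged by its vertical distance above the line:

score = log S − α − β·log(B × P)

Larger scores rank first, and a threshold at the negatives' 95th percentile gives roughly 95% specificity.

The familiar ratio S/(B × P) amounts to fixing β at one without measuring it. The actual slope can be considerably shallower, in which case the ratio penalizes well-expressed effectors and gains little over uncorrected signal.

Fitting guarantees that the calibration pairs' scores have zero slope, so test for remaining bias with negatives kept aside. Treat scores outside the calibrated range cautiously, and remember that a missed effector may appear when its tag is moved.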